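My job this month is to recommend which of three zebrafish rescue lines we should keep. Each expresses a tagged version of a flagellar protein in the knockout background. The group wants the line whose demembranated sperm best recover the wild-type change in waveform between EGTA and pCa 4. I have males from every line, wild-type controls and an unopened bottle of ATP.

I cannot rank rescue unless tails beat in calcium. Choosing ATP for speed in EGTA could make every line look useless, since more ATP restarts fewer cells, and 150–200 µM may silence even wild type at pCa 4.

That boundary is not firmly established, so I will check wild type in both solutions at 50, 100, 150 and 200 µM, with a constant 50 µM ADP to even out frequencies. I will log beating fraction and rate separately. Whichever level leaves the most cells cycling steadily in calcium becomes my setting for every sample.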